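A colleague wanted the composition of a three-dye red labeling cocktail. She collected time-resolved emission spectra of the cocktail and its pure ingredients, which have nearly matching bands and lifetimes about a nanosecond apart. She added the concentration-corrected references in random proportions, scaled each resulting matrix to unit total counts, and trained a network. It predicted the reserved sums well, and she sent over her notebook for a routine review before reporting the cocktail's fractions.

The fractions are not ready to report. Scaling by total counts retains fine spectral differences, and any departure from them in the real cocktail can become a large composition error. Reserved sums share the training data's assumptions and cannot reveal this. She should retrain after applying one mask to remove low-count channels and bringing each remaining decay to unit peak height. Both operations belong after summation and apply equally to the cocktail. Because the remedy rests on little evidence, she should run both versions on prepared mixtures, checking whether either loses an ingredient.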